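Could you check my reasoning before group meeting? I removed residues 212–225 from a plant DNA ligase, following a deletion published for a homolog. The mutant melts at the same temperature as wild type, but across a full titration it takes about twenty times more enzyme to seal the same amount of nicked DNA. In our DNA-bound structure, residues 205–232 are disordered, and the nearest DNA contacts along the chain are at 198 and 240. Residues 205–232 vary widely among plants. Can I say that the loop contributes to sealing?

Yes, you can. A borrowed deletion misleads when it also removes an ordered residue at the loop's edge that holds the substrate, because losing that single contact can explain the whole defect. Your cut lies inside the disordered, variable stretch, with seven residues to spare on each side, and both DNA contacts remain. There is no boundary contact to restore.

Present the titration alongside the melting curves and report the roughly twentyfold enzyme requirement. Conclude that the loop's body probably contributes to sealing this substrate under your assay conditions.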